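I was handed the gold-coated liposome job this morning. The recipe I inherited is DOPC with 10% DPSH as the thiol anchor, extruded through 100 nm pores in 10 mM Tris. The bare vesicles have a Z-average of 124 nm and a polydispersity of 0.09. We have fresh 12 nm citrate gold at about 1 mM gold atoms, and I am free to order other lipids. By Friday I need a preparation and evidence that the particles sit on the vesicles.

Sulfur can only bond to gold that reaches it. DPSH has an anionic phosphate, citrate gold is also negative, and this buffer screens the repulsion poorly. If I just mix them, I expect the gold to stay free, so charge comes first.

I'll measure the vesicles' zeta potential in Tris. If it is negative, I'll remake them with DOPC, DOTAP and DPSH at 65:25:10 by mass and confirm that the sign has flipped. Then I'll add 100 µL at 3 mg/mL to 220 µL of stirring colloid and allow two hours at room temperature. From there I'll find the highest loading that doesn't aggregate.

With bare vesicles and gold alone as references, I want a Z-average gain of roughly 15–45 nm, no extra peaks, and polydispersity around 0.2 or less. The zeta potential should drop, and the plasmon should move about 10 nm redward after I subtract the liposome spectrum. I won't trust a shifted vesicle peak alone, since unbound mixtures can produce one. I also need a batch without thiol, because DOTAP can hold gold by itself.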